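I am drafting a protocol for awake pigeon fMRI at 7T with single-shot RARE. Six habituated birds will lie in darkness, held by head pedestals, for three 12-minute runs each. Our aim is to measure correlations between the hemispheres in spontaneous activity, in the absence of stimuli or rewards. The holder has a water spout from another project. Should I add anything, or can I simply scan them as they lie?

Scan them as they lie, with the spout disconnected and normal water in the home cage.

A spout is worth considering in visual experiments. Habituated pigeons can close their eyes and look drowsy when they are supposed to be viewing lights. If a response to light plus water would serve, the experimenter can then offer a sip with each light, since drinking hardly affects head motion or image stability in fixed pigeons with single-shot RARE at 7T.

Your target, however, is spontaneous activity without stimuli or rewards. A sip is both a stimulus and, for a thirsty bird, a reward, and jaw movements themselves come with activation of the nucleus basalis. Regions responding to the same deliveries could appear correlated for that reason. However clean the images were, they would describe a different condition from the one you want.

Use your usual motion checks, and record the eyes so that you can describe the birds' apparent state. Then collect the three undisturbed runs and compute the correlations as planned.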